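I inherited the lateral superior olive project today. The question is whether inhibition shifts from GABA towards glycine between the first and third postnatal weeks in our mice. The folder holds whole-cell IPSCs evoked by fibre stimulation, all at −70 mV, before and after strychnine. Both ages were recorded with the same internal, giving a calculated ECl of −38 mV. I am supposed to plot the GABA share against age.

My first impulse is to divide the residual by the control. But the GABA/glycine current ratio is the conductance ratio multiplied by (V − E_GABA)/(V − E_gly), and using one internal doesn't make that factor constant. The reversals can sit 10–15 mV apart and up to some 30 mV under the calculated value. If older cells reverse closer to −70 mV for GABA, I could see a developmental loss with no change in conductance.

So I need new recordings, with two complete voltage series per neuron, first in control and then in strychnine, followed by a gabazine check. I'll cover −105 to +15 mV and correct for the junction potential and the drop across uncompensated series resistance. Subtracting the fitted curves will give me glycine, while the strychnine curve gives GABA. Their slopes at −60 mV go into my plot as g_GABA/(g_GABA + g_gly).

Not every lab sees such a separation, so I'll compare measured reversals at both ages. Meanwhile, I'll label the inherited numbers "current fraction at −70 mV".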